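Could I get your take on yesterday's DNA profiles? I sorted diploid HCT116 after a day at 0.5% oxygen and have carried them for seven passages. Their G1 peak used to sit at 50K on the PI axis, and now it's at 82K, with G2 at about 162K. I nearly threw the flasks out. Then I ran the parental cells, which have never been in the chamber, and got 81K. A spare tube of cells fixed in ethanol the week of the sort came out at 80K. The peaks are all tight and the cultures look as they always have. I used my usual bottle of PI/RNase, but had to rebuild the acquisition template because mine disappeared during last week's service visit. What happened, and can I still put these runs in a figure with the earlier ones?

Your cells are fine, and the shift almost certainly comes from the cytometer. The parentals and the cells fixed the week of the sort both moved to the same position, and fixed cells cannot have changed ploidy. Your G2/G1 ratio is also 1.98, so the measurement is still linear.

Most likely the rebuilt template has a different PI voltage or gain, or the service changed the alignment or sensitivity. Compare an old and a new FCS file, whose metadata usually record the voltage, and confirm that both use the same detector and PI area rather than height.

You can use these runs alongside the earlier ones, provided you don't overlay them on the raw axis:

- Divide each run's PI values by the G1 position of that day's parental control, and label the axis as relative DNA content. Yesterday's subline comes out at 1.01 times parental.
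- If an earlier run lacks parentals, show it as a separate panel with its own axis. Aligning each sample to its own G1 is fine for comparing cell cycle distributions, but cannot demonstrate unchanged ploidy.
- Use the same singlet gating strategy and cell cycle model throughout, with gates repositioned for each session.
- State in the legend that data were acquired before and after an instrument service, and describe the normalization.

For showing that the line stayed diploid, yesterday's three samples already make your best panel, since they compare parental, early and passage seven cells under identical settings.

Before the next run, adjust the PI voltage until parental G1 sits at 50K again, and export a copy of the template somewhere off the instrument. It is also worth fixing a large batch of parentals in 70% ethanol and keeping aliquots at −20°C. Stain one each session at the same cell concentration as your samples, and you will always have a common reference.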